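A caliper reading of 100 mm³ on a mouse's cheek can represent almost no tumor. The instrument also grips the surrounding muscle, and measuring again merely includes that muscle again. The smallest tumors are the most badly exaggerated.

The enzyme Sirt4 strips chemical groups from peptides, and is often assayed by the nicotinamide released from its cofactor. One peptide also sets off release without being stripped. A peptide-free blank misses this side reaction, so activity reads high.

In both, something besides the target adds to the reading, and routine care does not remove it.

**Apply the idea**

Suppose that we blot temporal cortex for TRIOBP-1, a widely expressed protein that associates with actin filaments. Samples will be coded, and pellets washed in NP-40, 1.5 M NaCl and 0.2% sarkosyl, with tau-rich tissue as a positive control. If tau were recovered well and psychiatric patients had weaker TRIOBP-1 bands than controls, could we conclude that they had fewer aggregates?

Here too, one reading has more than one source.

| Part | Cheek | Enzyme | Brain |
|---|---|---|---|
| Reading | Caliper volume | Nicotinamide | Pellet band |
| Target | Tumor | Converted peptide | Aggregates |
| Extra source | Muscle | Side reaction | Probably actin-bound protein |

If the extra source is large and differs between groups, it decides the comparison. For TRIOBP-1 specifically, sparse evidence indicates that mild pellets can hold half as much signal where aggregates are more common. Recovering tau shows that aggregates survive, but says nothing about what else does.

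**What to conclude:** The decrease may reflect loss of functional, cytoskeleton-bound protein, and aggregation could even have risen.

**What to do:** Make a stringent fraction using 0.5% Triton, 1.6 M sucrose, a 16-hour DNase I digestion in 1 M NaCl, and two 0.5% sarkosyl washes. Raising sarkosyl alone may not suffice. Require pilot pellets to be free of detectable actin and still positive for tau, then compare the groups in that fraction.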